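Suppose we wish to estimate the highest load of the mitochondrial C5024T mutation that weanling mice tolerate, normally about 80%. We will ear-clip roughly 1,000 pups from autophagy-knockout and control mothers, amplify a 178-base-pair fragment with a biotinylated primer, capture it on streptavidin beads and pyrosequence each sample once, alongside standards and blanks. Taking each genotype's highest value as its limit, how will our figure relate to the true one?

Follow the mutant molecules from the pup to your final number. Only pups that are conceived and survive to weaning get clipped, and the ear stands in for the whole animal. That is reasonable for this mutation in young mice, although a ceiling could reflect selection in the germline as well as tolerance. Extraction, PCR and bead capture should carry both alleles along almost equally, and your standards will reveal a consistent bias. They won't reveal an individual well with little template, lost beads or a misread peak.

The last step discards every reading except the highest, which preferentially keeps upward errors. If ordinary scatter is roughly 1–2 percentage points and dozens of pups lie near the ceiling, the top reading could easily be 2–4 points too high. Among 1,000 single measurements, an occasional larger failure is also plausible, and just one would set that genotype's limit.

Working the other way, your sample may contain no pup at the true limit. That matters for small groups or low-load mothers, but with hundreds of pups from high-load mothers the gap should be small.

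Your figure will therefore probably overestimate the limit by a few points, occasionally by much more, and larger groups will tend to give higher maxima. A lone value of 85–90% would not show that a knockout tolerates more. Re-extract and remeasure the top animals, preferably from fresh clips, use those new readings, and compare an upper percentile between genotypes at matched maternal loads.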